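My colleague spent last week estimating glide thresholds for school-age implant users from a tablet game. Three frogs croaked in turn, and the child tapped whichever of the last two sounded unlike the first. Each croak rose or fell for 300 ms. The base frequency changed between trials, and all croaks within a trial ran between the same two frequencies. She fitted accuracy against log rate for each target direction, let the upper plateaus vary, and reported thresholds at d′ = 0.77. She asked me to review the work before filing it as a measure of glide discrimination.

With rising and falling sounds at changing frequencies, I look first for answers driven by pitch height. These arise when a child hears one sweep and must name its direction. High sweeps tend to be called "up", even steep falls, and the resulting errors distort the threshold.

The frog game gives that tendency little to act on. Nobody had to say "up" or "down", and the three croaks shared their frequency limits. On a high trial, all three frogs were high, so overall height singled out none of them. There is no reason to add a height correction or bring the children back.

Her fitting is also suitable. Free plateaus accommodate children who never approach perfect scores, and her criterion, which corresponds to about 65% correct in both directions when d′ is the sum of their z-scores, usually lies below those plateaus. I recommended filing the thresholds as calculated, with that convention stated and any curve that never crosses listed as unmeasurable. Her term "discrimination" is accurate, since the game tests whether children can tell the glides apart.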